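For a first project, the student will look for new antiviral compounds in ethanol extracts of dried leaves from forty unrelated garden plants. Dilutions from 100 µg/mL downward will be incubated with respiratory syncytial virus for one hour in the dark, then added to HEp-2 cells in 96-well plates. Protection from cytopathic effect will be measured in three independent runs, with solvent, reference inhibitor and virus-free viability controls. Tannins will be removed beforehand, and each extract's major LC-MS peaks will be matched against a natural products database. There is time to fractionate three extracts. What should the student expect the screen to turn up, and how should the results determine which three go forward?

I start with what this assay rewards. RSV is enveloped and fragile, and it meets each extract for an hour before reaching cells, so anything that damages its membrane will score. The viability and solvent controls deal with toxicity and ethanol, three runs deal with chance, and tannin removal eliminates one familiar nuisance. The hits should mostly be real, but will they be new?

Unrelated plants offer different specialised metabolites, yet all these samples are leaves. Drying and ethanol extraction yield chlorophyll breakdown products, including pheophorbide a, a known inactivator of enveloped viruses. Much of its action depends on light, so the dark incubation helps. However, plating and inspection normally happen in light, and I recall reports of some activity without deliberate illumination, so I can't dismiss it. Free unsaturated fatty acids, also common in leaf extracts, can disrupt envelopes with no light at all.

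Would the database step catch these? It might flag abundant fatty acids, but it only examines major peaks. A pigment making up 0.1% of an extract would be present at 100 ng/mL in the top dose, roughly 0.2 µM for pheophorbide a. From memory, that is around its active range with light. An extract could therefore show interesting unmatched major peaks while owing its activity to a minor, commonplace compound, although labs report mixed results on whether trace pheophorbide a can explain an extract's protection after dark incubation.

I would expect several reproducible hits, many sharing known chemistry, and choosing the three most potent carries a substantial risk of isolating the same thing three times. I would have the student search the LC-MS data specifically for pheophorbides, related pigments and fatty acids, however small the peaks, and compare their levels with potency across all forty. The hits should then be retested after a small solid-phase cleanup shown to remove those compounds, accepting that this may lose some novel lipophilic ones. The three to fractionate are those with the best selectivity whose activity survives and remains unexplained by known constituents, even if they were not the strongest crude extracts.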